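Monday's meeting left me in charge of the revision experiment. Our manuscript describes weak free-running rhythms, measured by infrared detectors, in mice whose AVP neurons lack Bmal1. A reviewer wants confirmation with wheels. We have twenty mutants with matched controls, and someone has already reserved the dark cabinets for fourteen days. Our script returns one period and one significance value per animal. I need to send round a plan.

The reservation has to change first. Mice like ours usually hold on to a faint rhythm in ordinary cages, whereas their running mostly becomes arrhythmic about 10–20 days into darkness. Fourteen days could show me split, long-period bouts and miss what follows. I will ask for twenty-eight and warn my coauthors that wheels may leave only a small minority rhythmic.

The script is the other big problem. Given a full record, it could certify a mouse on the strength of week one. I will have it calculate chi-square periodograms for days 2–11 and 19–28, animal by animal, and return the fraction rhythmic for each span. I will read the actograms to date each loss. If controls fail in those spans, or mutants barely run, I cannot interpret a missing peak. Any genotype comparison must use the same device and days.

Results elsewhere are mixed, so I need to see what our own line does. Comparing new runners with the old infrared cohort would not isolate an effect of wheels. I will instead give wheels to half of each genotype and keep detectors over everyone. Disordered running with rhythmic general movement would suggest an output problem. Losing both only among runners would implicate wheel access, and losing rhythms in both housing conditions would implicate time in the dark. With ten mutants per condition, my fractions will need confidence intervals.

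I must also avoid writing that the SCN stops. If the reviewer asks, I would examine shell and core separately in slices, one cycle at a time, and pursue any conflict with behavior by cell-specific fiber photometry. After removing a 24-hour moving average and smoothing, I would mark peaks midway between rising and falling zero crossings and read periods from their spacing.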